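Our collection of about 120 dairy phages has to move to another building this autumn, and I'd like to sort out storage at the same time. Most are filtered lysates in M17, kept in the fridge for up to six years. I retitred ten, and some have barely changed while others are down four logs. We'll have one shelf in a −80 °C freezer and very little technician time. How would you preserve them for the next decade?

I'd freeze them at −80 °C in M17 with 15% glycerol, repropagating only the weak ones. Most dairy phages keep well this way, and three vials each will fit in five 81-place boxes.

- Freeze everything first, mixing 700 µl of lysate with 300 µl of sterile 50% glycerol in screw-cap cryovials.
- Spot tenfold dilutions on each host, one plate per phage, since your ten show that losses are unpredictable.
- Repropagate anything below about 10^7 PFU/ml, weakest first, with 10 mM calcium chloride, and freeze that too. Handle one phage at a time and minimise passages. If nothing plaques, try liquid enrichment on its host.
- Keep one master, one working vial and one backup, ideally in another freezer. Scrape the working vial without thawing it.

Freeze the hosts as well, because a lost strain can make its phage unrecoverable.

Before moving, thaw and titre a dozen covering your phage groups, then recheck those after a year and every two or three years thereafter. For any that freeze badly, try freezing infected cells in glycerol after five to ten minutes of adsorption. Freeze-drying is too laborious for all 120, but a culture collection may take the irreplaceable ones.

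Move the frozen stocks on dry ice in two separate trips, and keep the fridge originals until you've confirmed recovery in the new building.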